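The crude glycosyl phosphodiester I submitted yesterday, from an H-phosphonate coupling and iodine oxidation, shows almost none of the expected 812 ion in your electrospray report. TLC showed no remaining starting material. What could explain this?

Check the ionisation mode first, because a crude phosphodiester can be nearly invisible in positive mode. These are the possibilities in the order I would consider them.

1. The signal is suppressed or shifted. Triethylammonium dominates positive mode, and iodide (127) dominates negative. Desalt on C18 and resubmit at about 10 µM in methanol for negative mode with a low cone voltage. If 812 is the anion, also look for 836, 858 and 915 in positive mode.
2. The anomeric linkage has cleaved, particularly if the sugar is ether-protected or deoxy. Look for the sugar-free phosphate, hemiacetal or glycosyl pyridinium cation, which forms when pyridine displaces the activated phosphorus group. Matching TLC spots distinguish this from fragmentation in the source. If you find the pyridinium salt, try hindered 2,6-lutidine in place of pyridine in both steps. Allow about a day for coupling at room temperature, following it by phosphorus NMR, and oxidise at 0 °C.
3. Oxidation was incomplete. The intermediate is 16 lighter, giving a sodium adduct at 820 on the same assumption. Treat it again with fresh iodine in wet pyridine, or wet lutidine for a reactive sugar.

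The quickest way to decide is a phosphorus NMR of the crude, since your TLC only shows that starting material was consumed. Product should appear around 0 to -4 ppm, with phosphorus coupling on the anomeric signal in the proton spectrum, whereas H-phosphonates show a 600 to 700 Hz splitting without decoupling. If the product is there, go ahead and purify it, then send a clean fraction.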